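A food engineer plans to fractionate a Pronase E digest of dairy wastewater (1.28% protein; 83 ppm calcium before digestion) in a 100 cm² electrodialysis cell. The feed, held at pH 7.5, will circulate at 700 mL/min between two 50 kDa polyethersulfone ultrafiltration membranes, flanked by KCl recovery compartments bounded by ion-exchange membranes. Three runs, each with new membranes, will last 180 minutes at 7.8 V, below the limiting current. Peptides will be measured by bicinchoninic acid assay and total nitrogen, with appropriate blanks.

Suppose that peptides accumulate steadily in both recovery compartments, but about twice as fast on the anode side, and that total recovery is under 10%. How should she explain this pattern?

I picture a peptide coming out of the Pronase digest. It is probably only a few residues long, far below the 50 kDa cutoff, so its charge matters more than its size. At pH 7.5, its carboxyl groups are negative, its amino terminus is only partly protonated, and any histidine is mostly neutral. Since milk proteins are rich in glutamate and aspartate, it is more likely to be negative than positive, although lysine or arginine could tip it the other way. Any further trimming by residual protease leaves that overall bias in place.

It sweeps through the cell in seconds, returns to the reservoir and comes round again, with the controlled pH keeping its charge steady. On each pass, the field nudges it only slightly towards a membrane, while faster small ions carry most of the current. If it is nearly neutral, it hardly migrates. Most peptides will therefore still be in the feed after three hours.

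Could it instead stick to the polyethersulfone, or meet a deposit that blocks its way? Some adsorption is likely, but to explain the pattern, fouling would have to cut transport severely or halve it on just one side. There is little pressure-driven flow to build a cake, the feed keeps sweeping the surface, and calcium is only about 2 mM. Operating below the limiting current also avoids the strong local pH shifts that encourage scaling. With new membranes each run, a growing deposit should make accumulation slow down, yet it stays steady on both sides. I regard fouling as minor here.

She should explain the pattern as charge-selective migration. At pH 7.5, the digest supplies more mobile anionic than cationic peptides, giving about twice the flux towards the anode. Recovery below 10% reflects slow migration across a small membrane area in limited time, together with a poorly mobile, near-neutral fraction. The twofold ratio reflects both abundance and mobility, so it is not an exact count of the two classes.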